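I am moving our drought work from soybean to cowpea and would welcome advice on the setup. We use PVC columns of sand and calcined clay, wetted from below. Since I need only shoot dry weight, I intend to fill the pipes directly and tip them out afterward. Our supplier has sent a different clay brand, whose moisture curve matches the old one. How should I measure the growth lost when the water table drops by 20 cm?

A quick run could mistake unhealthy controls for normal cowpea growth and so misjudge the loss. Bare pipes can leave soybean small and shallow-rooted, so fit open-bottomed polyethylene sleeves throughout, including borders. Whether cowpea responds likewise is uncertain, and you can find out by comparing shoot weight and root depth in replicated sleeved and bare columns. Also grow cowpea to maturity in the replacement clay, since matching moisture curves cannot exclude leaf necrosis or early death. Then run both water levels and calculate fractional loss as one minus droughted weight divided by control weight.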